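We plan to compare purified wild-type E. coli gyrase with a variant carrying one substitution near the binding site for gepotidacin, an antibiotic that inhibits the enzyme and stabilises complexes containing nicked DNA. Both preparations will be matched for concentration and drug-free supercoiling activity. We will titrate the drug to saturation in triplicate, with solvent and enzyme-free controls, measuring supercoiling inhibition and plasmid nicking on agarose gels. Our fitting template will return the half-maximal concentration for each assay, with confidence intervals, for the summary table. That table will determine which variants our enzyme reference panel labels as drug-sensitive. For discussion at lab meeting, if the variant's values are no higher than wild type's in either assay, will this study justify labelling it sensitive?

Matching concentration and drug-free activity removes one easy way to be misled, since a weak preparation could otherwise look unusually easy to inhibit. Nicks already in the plasmid, or caused by solvent, will show in the controls. A contaminating nuclease would nick without drug, so it should appear as a raised baseline and is unlikely to mimic a saturating response.

From the gels we get full curves, but the template passes on only their midpoints. Each midpoint is measured relative to that enzyme's own maximum response, so the size of the response is lost on the way to the table. Suppose wild type reaches 40 percent nicked plasmid and the variant reaches 4 percent, each getting halfway at the same concentration. Their entries would be identical, with a tenfold difference in DNA damage. A substitution near the site could plausibly do this, leaving binding intact while changing how often the bound enzyme holds the DNA cleaved.

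Would the supercoiling assay catch that? It would not necessarily, because a bound drug can stop the catalytic cycle without stabilising much cleaved DNA. Inhibition could also level off with considerable activity remaining and still return an ordinary midpoint. Since trapped cleavage complexes contribute to killing, agreement between the two midpoints could conceal a meaningful loss of drug action. Confidence intervals would not reveal it, as they describe only how well we located each midpoint.

The information we need will already be on the gels, because we are titrating to saturation. Recovering it requires no further experiment, provided we avoid scaling each curve to its own maximum.

So the half-maximal values alone would not justify the label. We can be sure of that gap, though we cannot tell whether this variant falls into it. We should add the maximum background-subtracted nicked fraction and the residual supercoiling activity to the table, and call the variant sensitive only if those plateaus, as well as its midpoints, are comparable to wild type.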